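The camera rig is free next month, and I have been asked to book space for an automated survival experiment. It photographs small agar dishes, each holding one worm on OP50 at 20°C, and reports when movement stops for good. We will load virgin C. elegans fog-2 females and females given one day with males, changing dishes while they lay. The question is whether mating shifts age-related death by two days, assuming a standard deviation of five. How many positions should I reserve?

The usual booking adds a tenth or so for worms that leave the agar, but that covers the wrong loss. Wall desiccation should be rare in these females. Over half of the virgins may instead rupture through the vulva. A day with males nearly eliminates rupture, yet leaves enough sperm for embryos to keep forming as egg laying fails, so about half of that group may die from internal hatching. The camera will report all these animals as having stopped moving, although only 40–45% of each group may have died of old age.

I will start from the deaths required for 80% power at two-sided 5% significance. The formula is 16 × (standard deviation / difference)², so I need 16 × (5 / 2)², or 100 per group.

Next I divide by 0.40, which gives 250 positions per group and 500 altogether. A cautious retention of 0.33 would take about 600 altogether. If they will not fit, I will run batches containing both groups.

Failed crosses need their own margin. Provisionally allowing three in ten to fail, I should prepare about 360 to load 250 mated females.

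Before loading, I will define rupture as intestine extruding through the vulva. Every loss gets a date and a cause, confirmed under the microscope when the images are unclear.

The evidence for these rates is narrow, other laboratories have mixed findings, and our rig may change things. I will check with a pilot that runs until all the worms are dead, since stopping early could miss late ruptures, and then adjust the booking.

At analysis, I will tabulate causes for each group, because equal totals could hide two differently selected sets of survivors. I will label retained lifespans as conditional on escaping rupture and hatching. Since censoring may be biased too, I will rerun the comparison treating both as deaths.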